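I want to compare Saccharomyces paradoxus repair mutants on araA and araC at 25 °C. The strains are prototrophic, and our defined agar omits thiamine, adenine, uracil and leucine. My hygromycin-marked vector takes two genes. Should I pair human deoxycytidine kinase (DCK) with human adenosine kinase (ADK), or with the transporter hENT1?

You are dividing limited resources between consecutive steps, getting a compound inside and making it active. Improving a step that already works buys little while the next remains slow, and an enzyme that activates one compound may barely touch its relative.

Here hENT1 would improve entry but leave both drugs to DCK, which handles araA relatively poorly. Vulnerable mutants might then pass as araA-tolerant.

In W303 S. cerevisiae on your medium, the main obstacle is the first phosphorylation, and ADK plus DCK gives sensitivity to both drugs with native uptake alone. I suspect its close relative behaves similarly, so build the kinase pair and check. Titrate from about 10–20 μM on the engineered parent, an engineered Pol δ proofreading mutant and a kinase-free control, watching for five days. The mutant should respond first. Add hENT1 only if sensitivity stays weak although blots show both kinases.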